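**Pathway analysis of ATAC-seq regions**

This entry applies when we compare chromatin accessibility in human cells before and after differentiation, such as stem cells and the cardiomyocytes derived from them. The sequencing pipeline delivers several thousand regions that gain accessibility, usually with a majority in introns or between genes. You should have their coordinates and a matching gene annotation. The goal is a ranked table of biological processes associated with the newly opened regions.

1. **Assign regions within 5 kb of a start site to the nearest gene.** Proximity works well here. Omit them only for specifically distal questions.

2. **Combine DNase hypersensitive sites and CAGE enhancers from many cell types, removing promoter windows.** Preserve their native boundaries, because enlarging them to 1 kb often degrades enrichment and seldom improves it.

3. **Attach all targets supported by direct ChIA-PET contacts, CAGE expression correlations or DNase signal correlations.** Several targets per enhancer are allowed. These links recover distant genes that proximity overlooks. Pooled resources generally suffice, so new looping experiments are rarely worthwhile.

4. **Give every distal region still unassigned to the gene with the nearest start site.** This step matters most. Keeping only supported links looks rigorous, but many working enhancers have never been cataloged, and losing them erases the benefit of step 3. Verify that the map spans the genome and that no input region has disappeared.

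5. **Test with a length-aware method such as Poly-Enrich.** Otherwise, genes with large assigned territories can appear enriched by chance.

6. **Score the map on transcription factor peak sets.** Support for this procedure comes from ChIP-seq, and ATAC-seq has no single factor to provide expected terms. Take each factor's GO biological process annotations with 15–2,000 genes as positives, plus an equal number of size-matched, unrelated negatives. At FDR < 0.05, calculate F1 = 2TP/(2TP + FP + FN), taking the mean of ten negative samplings.

7. **Compare with a nearest-gene baseline.** Apply a paired Wilcoxon test using the same peak sets, since larger sets score higher, and recheck the winner on reserved factors. The score is only a proxy and rewards coverage.

8. **Report at the pathway level.** The added sensitivity costs some precision and specificity. Selecting one enhancer-gene pair for follow-up calls for stricter evidence from the matching cell type.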